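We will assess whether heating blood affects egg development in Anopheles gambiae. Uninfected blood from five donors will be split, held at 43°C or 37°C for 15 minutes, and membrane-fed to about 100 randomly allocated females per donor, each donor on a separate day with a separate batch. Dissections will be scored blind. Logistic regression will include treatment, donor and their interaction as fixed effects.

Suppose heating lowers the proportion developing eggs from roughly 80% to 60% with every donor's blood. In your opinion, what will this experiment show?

Donor enters the model as a fixed effect, so the uncertainty strictly describes these five blood samples, each with its own day and mosquito batch. Letting the heat effect vary randomly among donors would address a wider population and could widen the interval. That would change the conclusion if the response differed substantially among donors, for example if one or two drove the whole decline.

Here the decline is about 20 percentage points with every donor, leaving little variation in the effect for a random term to absorb. Five donors would also give a poor estimate of that variance, so fixed effects are a reasonable choice. Even a conservative analysis of just the five paired differences would support a reduction this consistent.

The numbers are ample. Assuming about 50 females per treatment per donor, with most feeding and being scored, there are roughly 250 in each arm. The standard error of the overall difference is then about 4 percentage points, giving a rough 95% interval of 12 to 28 points and an odds ratio near 0.38. Because the model includes an interaction, report the treatment effect averaged over donors, since the default coefficient may describe only the reference donor.

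Donor, day and batch cannot be separated from one another, but both treatments share all three within each split sample, so they cannot explain the heat effect. Random allocation and blind scoring further protect the comparison.

The experiment will show that holding blood at 43°C for 15 minutes, compared with 37°C, reduces the proportion of Anopheles gambiae females developing eggs by about a quarter in relative terms, consistently across the donors tested. The planned analysis supports that conclusion.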